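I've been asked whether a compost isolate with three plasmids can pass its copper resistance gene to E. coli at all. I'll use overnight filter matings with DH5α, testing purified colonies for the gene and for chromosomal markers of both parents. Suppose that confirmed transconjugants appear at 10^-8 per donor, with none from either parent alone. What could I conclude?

Surviving donors won't fool me, because the chromosomal markers distinguish the parents.

Very low frequency and a lone recipient do give me pause. Colonies that scarce may hold rearranged plasmids, and the recipient can influence which kinds are recovered, making one route seem exclusive. The evidence is mixed between labs and the cause unknown, so anyone claiming a route should check other strains.

But that bias matters only if my answer depends on which products I recover. A fusion, a transposition and an intact plasmid would all mean yes, and an unseen route couldn't undo that.

I'll keep DH5α alone. Given that result, I'll report that the gene can transfer to E. coli, stating the strain and conditions.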